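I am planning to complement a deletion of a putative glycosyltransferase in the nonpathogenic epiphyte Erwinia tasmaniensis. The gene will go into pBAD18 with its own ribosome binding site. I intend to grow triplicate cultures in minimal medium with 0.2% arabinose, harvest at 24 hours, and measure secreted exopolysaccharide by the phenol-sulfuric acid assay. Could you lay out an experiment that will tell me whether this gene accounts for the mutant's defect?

The most useful change is to add cultures without arabinose and count them as a full test of rescue. With EAMY_2231 from Erwinia amylovora, uninduced pBAD18 restores secreted polysaccharide to the wild-type level, probably because the promoter leaks. Induction leaves it at about the mutant level. This is established for that gene at a fixed harvest time in minimal medium. If yours behaves similarly, your present design would reject the right gene.

First, prepare the mutant with the construct, the mutant with empty pBAD18, and the wild type with empty pBAD18. The empty-vector mutant is your negative control.

Second, choose a carbon source such as glycerol. Glucose represses the promoter and could remove the uninduced rescue.

Third, grow your triplicates of every strain both without arabinose and with 0.2% (w/v), starting at equal densities.

Fourth, record density at harvest and separate the polymer from free sugars before the assay, since arabinose also reacts with phenol-sulfuric acid. Divide polysaccharide by density, and compare the complemented mutant with the controls grown in the same medium.

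Fifth, if induced rescue is poor, grow the wild type with the gene and with empty vector under both conditions. Follow growth and measure polysaccharide per cell density. If the induced gene reduces either below the induced vector control, your failed rescue is no grounds for rejecting it. You will have detected harm, though not how it arises.

Sixth, keep both conditions for any further traits. With EAMY_2231, lipopolysaccharide banding returns either way, whereas binding by some phages returns only with induction.

Finally, decide from whichever condition rescues. If neither does, keep the gene as a candidate and try lower arabinose doses or its own promoter. If polysaccharide reproducibly returns without arabinose and falls with it, report successful complementation and omit arabinose from that assay.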